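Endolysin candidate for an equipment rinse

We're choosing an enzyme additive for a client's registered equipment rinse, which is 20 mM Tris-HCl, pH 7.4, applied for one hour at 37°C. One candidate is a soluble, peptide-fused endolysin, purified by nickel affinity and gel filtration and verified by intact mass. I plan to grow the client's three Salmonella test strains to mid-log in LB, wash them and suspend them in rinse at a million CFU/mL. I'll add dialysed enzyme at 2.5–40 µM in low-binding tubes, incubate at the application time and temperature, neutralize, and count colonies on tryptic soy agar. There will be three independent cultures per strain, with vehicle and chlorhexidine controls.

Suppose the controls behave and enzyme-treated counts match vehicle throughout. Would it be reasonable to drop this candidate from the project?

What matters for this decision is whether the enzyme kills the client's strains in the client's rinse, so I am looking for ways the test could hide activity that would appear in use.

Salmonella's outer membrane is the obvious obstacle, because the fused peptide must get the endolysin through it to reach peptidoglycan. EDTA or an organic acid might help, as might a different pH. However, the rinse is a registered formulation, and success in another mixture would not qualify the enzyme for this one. Could the buffer be hiding a capable enzyme? It could, since leaving out salt does not guarantee permissive conditions. A fusion that does nothing in Tris at pH 7.4 might kill in another buffer, at a slightly higher pH or over several hours. That would matter if you were free to reformulate, if the rinse could stay on longer, or if you wanted to call the enzyme inactive in general. You would then need to vary buffer, pH and exposure before rejecting it.

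None of those applies here. The product is 20 mM Tris-HCl at pH 7.4, used for one hour at 37°C, and you are testing exactly that against the client's own strains. If these conditions suppress the enzyme in the tube, you should expect them to suppress it in use. The dose range guards against one badly chosen concentration, and the controls show that the cells survive the rinse and that killing is detectable.

Go ahead as planned. If counts match vehicle throughout, drop the candidate from this project and record no detectable killing under the rinse conditions.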